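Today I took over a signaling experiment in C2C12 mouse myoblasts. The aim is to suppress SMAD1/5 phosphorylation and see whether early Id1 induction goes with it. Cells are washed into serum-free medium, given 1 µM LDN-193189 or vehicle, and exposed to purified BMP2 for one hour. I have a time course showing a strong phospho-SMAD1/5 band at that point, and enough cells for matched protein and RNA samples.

I will match the inhibitor to the stimulus, and for BMP2 that means keeping LDN-193189 on its own. BMP2 signals through BMP type I receptors, whose kinase activity this dose should block.

I would plan differently if these cells were receiving TGF-β. Some SMAD1/5 phosphorylation then survives LDN-193189, and removing it takes an additional 0.125–0.25 µM SB-431542. The suspected reason, still unproven, is that TGFBR1 acts on SMAD1/5 recruited by inhibited ACVR1. A short pulse of purified BMP2 does not depend on TGFBR1, so I have no reason to add a second drug.

I will set up four conditions: vehicle, inhibitor, BMP2 with vehicle, and BMP2 with inhibitor. Every well gets the same amount of DMSO. At one hour I will harvest protein and RNA from parallel wells, normalize the phospho-SMAD1/5 band for loading, and measure Id1 against a stable reference gene.

I expect the inhibitor to hold phosphorylation at or below baseline. Once the blot confirms that, I can interpret the Id1 measurements in the ordinary way.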